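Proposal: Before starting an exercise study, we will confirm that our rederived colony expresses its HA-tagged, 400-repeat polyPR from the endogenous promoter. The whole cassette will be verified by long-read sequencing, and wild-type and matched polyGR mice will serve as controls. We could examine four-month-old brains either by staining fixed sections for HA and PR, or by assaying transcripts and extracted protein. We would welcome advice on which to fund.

Review: Sequencing will deal with any concern that rederivation recovered the wrong allele. However, the paired stains are less independent than they appear, and when one fault can reach both measurements, agreement lends unearned confidence. Fly geneticists meet this when two gene-disrupting methods both yield immobile adults although true null mutants move normally, possibly because many kinds of damage look alike.

Here each stain requires enough reachable epitope in fixed brain, and a shortage would condemn a sound colony. Long polyPR under an endogenous promoter can go undetected by both antibodies, for unresolved reasons, even beside well-stained polyGR.

I recommend the second approach. Compare the lines by quantitative RT-PCR of their shared sequence, avoiding the repeat. Denature unfixed brain in RIPA containing 2% SDS, sonicate and clear it, and measure polyPR by electrochemiluminescent sandwich immunoassay. Accept the colony if its signal clearly exceeds both controls. If it does not, check assay sensitivity before rejecting the mice.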